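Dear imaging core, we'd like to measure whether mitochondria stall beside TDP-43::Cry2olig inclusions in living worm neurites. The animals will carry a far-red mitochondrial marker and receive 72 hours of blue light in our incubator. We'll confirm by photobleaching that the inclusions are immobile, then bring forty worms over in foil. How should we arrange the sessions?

Your quality check lasts moments, whereas the structures must last until imaging. An early look can't exclude a late event. Cultured urinary lining infected with BK virus shows almost no APOBEC3 defence enzymes at two weeks, yet plenty at three.

Your late event would be dissolution, which could leave nothing to film. These inclusions can lack photobleaching recovery six hours after lights-off but disappear at about twelve, with fluorescence eventually mostly nuclear again.

Not every lab sees this, so book a pilot first, counting inclusions after 0, 1, 6, 12, 16 and 24 dark hours. Use fresh animals each time, since blue imaging light can reactivate Cry2olig. We'll then book sessions while counts remain near their starting level, provisionally within six hours of lights-off.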